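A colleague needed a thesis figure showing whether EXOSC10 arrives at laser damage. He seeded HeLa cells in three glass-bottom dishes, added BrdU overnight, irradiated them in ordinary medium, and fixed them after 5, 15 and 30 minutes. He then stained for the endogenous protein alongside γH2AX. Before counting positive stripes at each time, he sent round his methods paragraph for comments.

Repeat the series with 40 nM actinomycin D added one hour before each dish goes under the laser. As prepared, these cells will have most of their EXOSC10 signal in nucleoli, so an apparently empty stripe says little about whether the protein has arrived. Suppressing ribosomal RNA synthesis shifts it into the nucleoplasm and makes recruitment much easier to recognize.

Offset the additions so that every dish gets the same hour, and supplement any fresh imaging medium. Keep the 30-minute sample, since stripes are established at that time and earlier ones are less certain. If early stripes are weak, resist adding more drug. The dose is chosen to favour RNA polymerase I inhibition, and blocking polymerase II reduces recruitment.

Add treated, unirradiated cells to confirm dimmer nucleoli and brighter nucleoplasm, and to check for drug-induced γH2AX. Run an untreated laser dish alongside, as the size of the benefit has not been measured. Finally, state the pretreatment in the legend, because arrival times after release may differ from those in untreated cells.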